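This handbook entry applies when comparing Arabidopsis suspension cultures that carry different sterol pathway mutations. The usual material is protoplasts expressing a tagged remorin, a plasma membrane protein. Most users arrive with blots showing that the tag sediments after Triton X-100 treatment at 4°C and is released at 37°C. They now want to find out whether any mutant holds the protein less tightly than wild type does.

1. **Find where wild type begins releasing remorin.** Test a range around 20°C, which is only a provisional value for plants. Strong and weak association can both survive 4°C and both fail at 37°C, so those conditions alone can conceal a defect.
2. **Fix that temperature for all lines.** Use a regulated block, because extraction is sensitive to drift near the transition.
3. **Treat equal cell numbers with equilibrated 1% Triton for 10 minutes.** Include 4°C and 37°C tubes to confirm the expected behavior. Protein that stays insoluble when warm may be aggregated or bound to cytoskeleton.
4. **Separate the fractions.** Pellet at 1,000 × g for 5 minutes, then clear the supernatant at 17,000 × g for 10 minutes. Maintain temperature so the partition stays comparable.
5. **Blot equal proportions.** Run cytosolic GFP controls to expose incomplete lysis.
6. **Compare intermediate-temperature pellet/soluble ratios.** Subtract background and use Welch's t-test on at least three biological replicates, since variances may differ.
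7. **Image the protoplasts.** A reduced ratio shows weaker detergent resistance but cannot establish location or mechanism.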